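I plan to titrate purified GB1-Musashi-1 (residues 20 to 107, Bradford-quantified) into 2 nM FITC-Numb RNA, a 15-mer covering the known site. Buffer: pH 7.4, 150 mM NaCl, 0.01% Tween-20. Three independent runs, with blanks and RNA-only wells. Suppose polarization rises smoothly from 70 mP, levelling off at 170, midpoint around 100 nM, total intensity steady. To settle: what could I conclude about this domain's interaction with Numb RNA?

Picture one of your RNA molecules after mixing. It tumbles quickly, with its fluorescein swinging on the linker, until it meets Musashi's first RNA recognition motif. Bound to the fusion, it turns more slowly and emits more polarized light. A small domain with this affinity should exchange and equilibrate within seconds to minutes. At the midpoint, only 1 nM of roughly 100 nM protein is occupied, so depletion is negligible.

Could the protein be holding the dye, or just any RNA backbone? To explain the curve, that contact would need an affinity near 100 nM. GB1 is small and acidic, offering little attraction to either RNA or anionic fluorescein, while Tween and 150 mM salt weaken hydrophobic and electrostatic sticking. Steady intensity also argues against dye contact, though it cannot exclude it. Since the RNA presents the domain's known site, binding there is much the likeliest explanation.

While waiting in the plate, the RNA might also meet a contaminating nuclease. Substantial cleavage would release fast-tumbling fragments and pull polarization down, especially at the highest protein concentrations. Your smooth rise and level plateau suggest that the RNA is still largely intact when read.

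The protein, meanwhile, was counted by how well it binds Bradford dye, which varies with composition and includes inactive molecules. An error of tens of percent, or even twofold, would shift the fitted affinity proportionally without changing the basic interpretation.

You could conclude that Musashi-1 residues 20 to 107, as a GB1 fusion, are sufficient to bind this Numb RNA directly and saturably, with an apparent Kd of about 100 nM in your buffer. The titration does not measure how strongly the domain prefers Numb over other sequences. If you want that further claim, compare competition by unlabelled wild-type and site-mutant RNA.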